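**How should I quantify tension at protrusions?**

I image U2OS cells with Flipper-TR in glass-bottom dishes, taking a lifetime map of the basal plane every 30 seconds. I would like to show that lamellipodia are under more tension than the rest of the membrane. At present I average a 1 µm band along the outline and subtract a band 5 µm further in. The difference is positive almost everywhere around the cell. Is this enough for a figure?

**Best answer**

Not yet, because you would get a positive difference without any protrusion. Membrane stuck to glass reads about 0.25 ns shorter than free membrane. At the outline your optical slice includes free membrane bending upward, which best explains a high-lifetime rim 1–2 µm wide that persists without actin dynamics. Your outer band sits in that rim, and your inner band is still within any protrusion's gradient. The evidence you need is the slope beyond the rim.

1. Keep recording basal movies, and add a plane about 3 µm higher. Segment the upper plasma membrane to measure your own top-bottom difference.
2. Sort edge sectors into advancing (above +0.2 µm/min), retracting (below −0.2 µm/min) and quiet.
3. Bin lifetime by distance d from the outline, reaching at least 10 µm where possible.
4. Repeat after arresting actin with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632. This is the key control. The point where its profile flattens gives your rim width.
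5. Calculate Δτ(d) = τ_untreated(d) − τ_arrested(d). Match cell shapes, ideally on micropatterns, since the subtraction is less established for freely moving cells.
6. Compare slopes and absolute lifetimes beyond the rim. If you lack a matched control, omit the outer 2 µm from your fits.

Advancing edges should show a long, roughly linear decline. Retracting edges should drop to a plateau and average roughly 0.15–0.3 ns below protrusions. Quiet edges probably show mainly the rim, but that is an inference, so inspect yours. Stationary edges that ruffle can retain a gradient, and slow cells will have weaker slopes.

Check that arrest removes the long slope while sparing the rim and the top-bottom difference. Inhibiting Arp2/3 with 85 µM CK-666 should lower lifetime and weaken the gradient. Report nanoseconds unless you have calibrated your cell type, since lipid composition also affects lifetime.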